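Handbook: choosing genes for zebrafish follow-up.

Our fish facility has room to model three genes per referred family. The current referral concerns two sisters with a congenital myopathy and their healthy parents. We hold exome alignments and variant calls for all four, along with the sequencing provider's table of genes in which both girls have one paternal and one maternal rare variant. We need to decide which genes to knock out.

1. Rebuild the candidate list before ordering reagents, because one missed parental call can remove the causal gene from the provider's table. Include every gene where the sisters share two or more rare heterozygous coding or splice-region variants.
2. Use parental genotypes afterward to phase and rank. Keep variants called in neither parent, since carriers can be miscalled as reference, especially beside repeats.
3. Inspect the parents' reads at those sites, because alternate reads resembling the daughters' support inheritance.
4. Choose targets after Sanger confirmation, since modeling the wrong gene wastes months.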